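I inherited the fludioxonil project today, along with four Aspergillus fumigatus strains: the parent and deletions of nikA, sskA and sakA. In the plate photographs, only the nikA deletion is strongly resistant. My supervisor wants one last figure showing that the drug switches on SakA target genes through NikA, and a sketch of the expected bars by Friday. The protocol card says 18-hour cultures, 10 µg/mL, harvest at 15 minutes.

Normally I would follow the card and draw a flat bar for the resistant strain, but that assumes resistance means silence at every dose. Excess drug can get into this pathway without the sensor.

How much excess have I got? The parent's IC90, where growth falls by 90%, should be near 0.1 µg/mL, which I will confirm. The card therefore calls for about a hundredfold. My sketch needs vehicle plus 1, 10 and 100 times the IC90, with the parent induced at all three doses. I will draw the nikA bars flat, flat and partway up.

I will run that series with matching phospho-SakA blots, checking everything against both the strain's own vehicle and the untreated parent. My claim will rest on the lowest doses that clearly activate the parent, and the legend will give the range.

The sskA and sakA deletions get the top dose. I expect almost no induction despite their drug sensitivity, which would point to extra input at or above SskA. The sketch stays provisional, since our medium could move the point where bypass begins.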